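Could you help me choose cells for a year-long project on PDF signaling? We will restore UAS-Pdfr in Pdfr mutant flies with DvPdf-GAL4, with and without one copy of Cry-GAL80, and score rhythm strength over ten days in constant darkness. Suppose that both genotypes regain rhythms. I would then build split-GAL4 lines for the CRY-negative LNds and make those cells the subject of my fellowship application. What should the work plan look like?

Settle which cells receive the receptor before building any lines. With this driver, a single Cry-GAL80 copy removes expression from the fifth s-LNv and the one CRY-positive LNd, but the PDF-positive s-LNvs keep expressing, despite being regarded as CRY-positive. A surviving rescue could therefore come from them. The roughly three CRY-negative LNds seem to retain expression too, though that is less secure.

1. Put UAS-mCD8::GFP into your rescue background, keeping the same Cry-GAL80 insertion and copy number. Prepare flies without GAL80 alongside.

2. Stain both for GFP and PDF, and image them with the same settings, below saturation. PDF staining separates the PDF-positive s-LNvs from the fifth s-LNv.

3. Score cell bodies, including the LNds, and then projections. The evening-cell branches that vanish lie beside the s-LNv dorsal projection that stays, so follow the PDF channel closely. Antibody-amplified GFP keeps a cell on the candidate list, but does not prove that it makes enough PDFR to matter.

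4. Add Pdf-GAL80 to the Cry-GAL80 genotype. It is the first thing to try because, on its own, it removes this driver's GFP from PDF neurons. Image the combination to confirm that those neurons are clear and to see which LNds remain. A second Cry-GAL80 copy is an acceptable substitute only if imaging shows that it clears the signal.

5. Repeat the rescue in the verified genotype, alongside the unrestricted rescue, the Cry-GAL80 rescue, and mutant controls carrying only the driver or only UAS-Pdfr.

If rhythms are lost once the PDF neurons are excluded, receptor expression in those neurons probably contributes, and the application should include them. If rhythms persist with the PDF neurons clear and the CRY-negative LNds labeled, go ahead and build the split-GAL4 lines.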